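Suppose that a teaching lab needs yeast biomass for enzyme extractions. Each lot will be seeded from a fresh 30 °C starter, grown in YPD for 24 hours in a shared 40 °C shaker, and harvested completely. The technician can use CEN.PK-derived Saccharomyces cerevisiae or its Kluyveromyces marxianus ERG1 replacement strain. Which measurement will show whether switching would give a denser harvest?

Harvest density depends on the strain, the conditions and the inoculum's history, so a predictive test must reproduce all three. When hot cultures seed further hot cultures, one batch is inadequate: this replacement's density gain at 40 °C emerges only in the third daily passage.

Here every inoculum comes from 30 °C, which makes every lot a first passage. It follows that a later advantage never reaches the harvest, whatever causes it. Shift five independent cultures per strain once, starting at OD600 0.1, compare their 24-hour densities with a two-sided Welch's t-test, and choose on that result.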